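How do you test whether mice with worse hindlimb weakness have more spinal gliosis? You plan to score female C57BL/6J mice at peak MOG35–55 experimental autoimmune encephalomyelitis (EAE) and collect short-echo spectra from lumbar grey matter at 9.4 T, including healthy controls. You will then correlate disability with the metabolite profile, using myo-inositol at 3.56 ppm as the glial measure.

Fit glycine alongside myo-inositol before correlating anything. Glycine supplies much of this peak, and its fitted level increases by roughly 30% at peak EAE. Myo-inositol could be increasing too, but most EAE fits of it fail, leaving few animals to correlate.

Compare residuals with and without glycine, and check whether the two estimates trade off. Use glycine as your variable, calling the attribution likely, only if it improves the fit and is reliable and separable in both groups. Otherwise, correlate disability with their sum, and measure gliosis separately by histology.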